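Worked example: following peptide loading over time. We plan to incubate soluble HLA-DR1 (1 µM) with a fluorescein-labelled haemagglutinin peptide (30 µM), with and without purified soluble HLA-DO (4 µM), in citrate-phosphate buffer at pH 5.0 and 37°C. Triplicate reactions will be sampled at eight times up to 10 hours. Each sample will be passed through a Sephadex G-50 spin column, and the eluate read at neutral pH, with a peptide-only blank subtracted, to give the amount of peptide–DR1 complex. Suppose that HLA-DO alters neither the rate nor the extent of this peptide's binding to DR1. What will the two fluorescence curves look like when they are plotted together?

If HLA-DO changes neither the rate nor the extent of binding, both reactions contain the same amount of complex at every time, so the curves should coincide.

HLA-DO is large enough to emerge from the column with DR1, however, and the peptide-only blank would not correct for any label it carried. To raise the curve, it would have to hold the peptide tightly enough to survive separation. Although HLA-DO resembles a classical class II molecule, it does not act as a peptide-binding receptor, and its binding partner is HLA-DM. Weak, nonspecific contacts would largely dissociate as the resin removes free peptide, so appreciable carry-through is unlikely. Reading both sets at neutral pH also gives the fluorescein the same brightness in each.

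The straightforward prediction holds. Both curves start near zero, rise most steeply at first, and bend towards the same plateau, set by the available DR1, though they may not reach it within 10 hours. They overlap within the scatter of the triplicates at all eight times.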